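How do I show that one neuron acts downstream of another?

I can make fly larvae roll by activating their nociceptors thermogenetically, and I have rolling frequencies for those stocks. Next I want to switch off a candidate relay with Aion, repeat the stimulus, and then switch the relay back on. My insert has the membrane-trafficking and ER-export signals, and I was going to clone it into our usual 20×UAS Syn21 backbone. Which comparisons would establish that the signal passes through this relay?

Best answer: You need normal rolling, then reduced rolling, then recovery. Your backbone puts the first of those at risk, so change it before injecting.

The trafficking signals get more of the protein to the membrane, which means you need less than you would of untagged Aion. At 20×UAS, the tagged version can depress nociceptive behaviour without activating light. You would then be testing a pathway that was already faulty.

1. Clone into a 5×UAS vector such as pUAST-attB and integrate at attP2. Drop Syn21 as a precaution. If you can afford two lines, put both strengths at that site.

2. Don't count on Kv2.1 soma targeting for extra potency. Its benefit in rat neurons doesn't necessarily carry over to larvae.

3. Rear retinal-fed larvae in darkness and measure evoked rolling before any blue light. Compare them with parental and no-retinal controls, all carrying your activation transgenes. This is the decisive check, because an impaired line can still show convincing inhibition.

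4. If rolling is abnormal, exclude light leaks and lower expression. Go stronger only if it is normal and silencing is inadequate.

5. Apply 460 nm at 0.08 mW/cm² for 30 seconds, then stimulate. The channels close slowly, so they accumulate in the open state under dim light.

6. Use separate groups to check that suppression lasts through your assay and that an immediate reset, with 595 nm at 7 mW/cm², restores rolling. The open fraction falls roughly as exp(−t/τ), with τ near 15 minutes, but confirm the duration at your assay temperature.

A normal start, a clear reduction and recovery together support the relay's involvement, though they don't prove a direct synapse. Expect some rolling to remain.

The baseline problem is known from just one opsin in one circuit, and its cause is unsettled. Step 3 tells you whether 5×UAS suits your cells.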